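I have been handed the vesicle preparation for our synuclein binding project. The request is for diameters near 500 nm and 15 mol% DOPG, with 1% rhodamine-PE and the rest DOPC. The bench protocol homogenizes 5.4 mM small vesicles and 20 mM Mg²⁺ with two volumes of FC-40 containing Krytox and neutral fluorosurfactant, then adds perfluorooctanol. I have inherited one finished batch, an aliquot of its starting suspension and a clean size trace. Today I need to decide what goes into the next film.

Ordinarily I would pipette 84:15:1 and trust it, but that assumes all three lipids get through fusion and release equally. DOPG gets through about three times as well as the others, so I could hand over membranes with around 35% DOPG and distort every binding curve.

My first job is therefore to send both inherited samples for LC-MS with internal standards. Each lipid's standardized after/before ratio, divided by DOPG's, will give me its retention r. I will weight each lipid by target/r and normalize.

For planning, I will assume one third for DOPC and dye. My weights are then 252 for DOPC, 15 for DOPG and 3 for dye, or roughly 93.4%, 5.5% and 1.1%.

I cannot treat that as settled, since it extrapolates from one formulation and retention may change with the mix. I will prepare 4%, 6% and 9% DOPG films and count vesicles too, because less DOPG may mean a poorer yield. A second round of LC-MS will decide which batch I hand over.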